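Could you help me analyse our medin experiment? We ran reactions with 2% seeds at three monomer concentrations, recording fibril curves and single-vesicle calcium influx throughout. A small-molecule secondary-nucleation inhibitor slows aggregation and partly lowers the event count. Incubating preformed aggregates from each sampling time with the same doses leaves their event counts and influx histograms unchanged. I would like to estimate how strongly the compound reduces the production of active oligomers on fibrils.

The usual approach is to read fewer events as less secondary production, and its weakness is that some inhibitors also neutralise oligomers that have already formed. A primary product can then vanish and be mislabelled. Your compound leaves the activity of preformed aggregates unchanged at the working doses, so that problem is absent and you can use the ordinary analysis.

1. Subtract the background from buffer blanks and express events per vesicle examined. Use dilutions at which about 10–20% of vesicles respond, so that multiple hits are uncommon, and correct for dilution.

2. Convert each fibril curve to fibril mass, M, including the seeds. Estimate free monomer, m, by mass balance, provided oligomers hold only a small share of the peptide.

3. Compare treated and untreated reactions at their own half-times. A fixed clock time would confuse slower progress with lower production.

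4. Inspect the histograms of influx per event. If they contain distinct populations, count and fit each separately.

5. Fit the untreated time courses at all three concentrations together using dO/dt = k₁m^p + k₂m^q·M − k₃O. Here O is active oligomer abundance, p and q are reaction orders, and the three terms represent primary formation, secondary formation and loss. Expect k₁ to be poorly determined, because seeding largely bypasses that route.

6. Fit the treated reactions with their own m and M curves, letting k₂ vary while holding the other parameters fixed. Check the residuals for systematic departures.

7. Calculate the fractional inhibition at each dose as 1 − k₂(treated)/k₂(untreated). Estimate its uncertainty from independent aggregation reactions, since vesicles exposed to one aliquot are only technical replicates.

Report this as the reduction in the rate constant for secondary production of membrane-active medin oligomers. The estimate applies to your seeded conditions and vesicle composition, and it does not cover oligomers that admit no calcium.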